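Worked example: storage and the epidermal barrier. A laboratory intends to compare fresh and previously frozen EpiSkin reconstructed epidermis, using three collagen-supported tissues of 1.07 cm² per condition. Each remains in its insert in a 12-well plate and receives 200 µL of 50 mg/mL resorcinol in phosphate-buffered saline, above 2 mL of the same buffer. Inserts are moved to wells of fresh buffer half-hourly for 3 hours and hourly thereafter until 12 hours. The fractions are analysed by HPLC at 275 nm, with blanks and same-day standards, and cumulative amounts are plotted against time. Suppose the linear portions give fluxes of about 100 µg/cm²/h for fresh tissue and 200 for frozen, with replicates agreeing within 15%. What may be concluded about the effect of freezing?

Let's put the amounts on the board. We apply 10 mg of resorcinol to each tissue. Across 1.07 cm², the stated fluxes deliver about 107 and 214 µg per hour, giving roughly 50 and 100 µg/mL in the hourly fractions.

Could we be losing enough along the way to create that difference? Resorcinol is very water-soluble, has little affinity for plastic and barely evaporates from buffer. It can oxidise, but slowly near neutral pH over these times. To manufacture a twofold difference, we would need to lose half the material from the fresh fractions while sparing identically handled frozen ones. A 20 µL drop clinging to an insert is only 1% of a fraction, and mostly ends up in the next well anyway. These losses are far too small.

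Next we ask whether the driving gradient holds. The receiver reaches only about 0.2% of the starting donor concentration, so it remains a good sink. Even twelve full hours at these rates would remove about 13% of the dose through fresh tissue and 26% through frozen. That may flatten the late curves and slightly understate the difference, but we are using the linear portions, and depletion cannot create the higher frozen flux.

Finally, are we measuring the epidermis or its support? Dividing flux by donor concentration gives apparent permeability coefficients of 0.002 and 0.004 cm/h. A millimetre of unstirred water or hydrated collagen would allow roughly 0.1–0.3 cm/h, so those layers contribute only a few per cent of the resistance at most.

We can conclude that this freezing treatment weakened the EpiSkin barrier, roughly doubling its permeability to resorcinol under these conditions, a difference well beyond the 15% replicate spread. Frozen tissue should not be treated as interchangeable with fresh in this assay, although the size of the effect may differ for other compounds or freezing protocols.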